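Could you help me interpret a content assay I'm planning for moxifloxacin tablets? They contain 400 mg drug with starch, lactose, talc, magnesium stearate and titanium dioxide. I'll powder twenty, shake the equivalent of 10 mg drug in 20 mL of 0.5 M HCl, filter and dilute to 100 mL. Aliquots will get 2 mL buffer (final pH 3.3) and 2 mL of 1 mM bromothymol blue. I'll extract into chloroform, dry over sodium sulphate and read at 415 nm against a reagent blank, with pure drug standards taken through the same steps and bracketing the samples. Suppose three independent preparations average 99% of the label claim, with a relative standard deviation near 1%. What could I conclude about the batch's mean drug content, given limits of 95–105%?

The assay measures the yellow ion pair that protonated moxifloxacin forms with bromothymol blue. Incomplete extraction and losses on the drying agent cancel provided that samples and standards behave alike, so the question is what differs between them.

The obvious difference is the excipients, which the reagent blank cannot correct for. To disguise a failing batch as 99%, they would need to shift the response by about 4% or more. Carrying the dye anion into chloroform requires a lipophilic cation, and none of these ingredients provides one. Talc, titanium dioxide and most of the starch stay on the filter, while lactose is neutral and remains in the water. Acid converts magnesium stearate into insoluble stearic acid and a trace of magnesium ions, which bind the drug only weakly at pH 3.3. A few milligrams of these solids are also unlikely to retain appreciable drug.

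The acid is another possible difference, since the sample stock is about 0.1 M in HCl and extraction depends on pH. However, the standards receive the same treatment and the final pH is 3.3 in both, so this effect should cancel.

The chemical form of the standard would not cancel. Tablets are labelled as moxifloxacin base, whereas the reference material is usually the hydrochloride, which is about 9% heavier per mole. This needs only the usual conversion, multiplying the anhydrous hydrochloride mass by 0.917.

With the standards expressed as base, the result supports a mean content of about 396 mg per tablet, within the 95–105% limits. Three preparations with a 1% relative standard deviation give a 95% confidence interval of roughly 96.5–101.5% for the pooled powder. The batch therefore meets the mean content requirement, taking the twenty tablets as representative, although pooling gives no information on uniformity between tablets.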